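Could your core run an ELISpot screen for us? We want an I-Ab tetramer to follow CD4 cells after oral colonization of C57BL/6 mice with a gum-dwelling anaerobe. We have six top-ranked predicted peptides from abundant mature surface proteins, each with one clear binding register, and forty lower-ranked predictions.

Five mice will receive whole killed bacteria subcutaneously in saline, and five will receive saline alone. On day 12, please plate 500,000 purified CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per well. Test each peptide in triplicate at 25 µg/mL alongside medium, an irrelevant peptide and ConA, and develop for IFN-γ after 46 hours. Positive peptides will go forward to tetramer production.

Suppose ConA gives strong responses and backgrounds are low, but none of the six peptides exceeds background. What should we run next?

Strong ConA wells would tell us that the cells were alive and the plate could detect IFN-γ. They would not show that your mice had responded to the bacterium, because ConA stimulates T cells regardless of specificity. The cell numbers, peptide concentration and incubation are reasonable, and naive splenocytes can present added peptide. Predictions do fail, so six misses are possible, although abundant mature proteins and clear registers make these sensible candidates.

Before giving them up, I would ask whether this immunization could reveal a good one. Limited experimental evidence indicates that whole-bacterium priming can leave even a usable tetramer epitope at background. The likely explanation is that the response is divided among too many epitopes, although how much sensitivity is lost is unknown. Forty weaker predictions would face the same obstacle.

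Let's retest the six in mice immunized with the peptides themselves. An established regimen is 100 µg of peptide plus 25 µg LPS in incomplete Freund's adjuvant, given subcutaneously, with control mice receiving adjuvant alone. Use one peptide per group so that each response has a known source. On day 12, we will use the same cell numbers and 46-hour IFN-γ readout, with 25 µg/mL peptide in some wells and about 10⁸ killed bacteria in others.

The bacterial wells matter because a peptide can be strongly immunogenic without ever being processed from its protein. We would advance up to two candidates that beat the control mice in both kinds of well. Tetramer staining after oral colonization will then tell you whether that route actually primes those cells.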